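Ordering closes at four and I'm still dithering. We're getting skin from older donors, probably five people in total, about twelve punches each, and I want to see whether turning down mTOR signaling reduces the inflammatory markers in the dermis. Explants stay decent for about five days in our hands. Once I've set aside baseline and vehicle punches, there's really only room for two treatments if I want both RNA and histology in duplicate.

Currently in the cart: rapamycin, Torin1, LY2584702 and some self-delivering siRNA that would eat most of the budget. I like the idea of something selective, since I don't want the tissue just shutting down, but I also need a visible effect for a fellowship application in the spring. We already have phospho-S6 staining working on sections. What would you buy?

Buy rapamycin and Torin1. With five donors you need a large effect, and these give you the best chance. LY2584702 blocks only one downstream branch, so it could erase phospho-S6 while barely moving cytokines. The siRNA is an expensive gamble on dermal delivery within five days.

1. Use rapamycin at 100 nM as your selective, well-tolerated arm.
2. Use Torin1 at about 250 nM for fuller inhibition, including 4EBP1. It also hits mTORC2, so check tissue health with H&E and cleaved caspase-3 or TUNEL.
3. Match DMSO at 0.1%, refresh daily and harvest on day three or four, while the tissue is still sound.
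4. Confirm that phospho-S6 falls in the central dermis, and add a phospho-4EBP1 Thr37/46 antibody to today's order to distinguish the drugs.

Four groups with duplicate RNA and histology would need sixteen whole punches, so allocate three per group and bisect them at harvest. Remove the epidermis from the RNA halves, or it can swamp the dermal signal.

Punching itself induces IL6 and CXCL8, so compare against each donor's time-matched vehicle. If Torin1 damages the first donor's tissue, drop to 100 nM.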